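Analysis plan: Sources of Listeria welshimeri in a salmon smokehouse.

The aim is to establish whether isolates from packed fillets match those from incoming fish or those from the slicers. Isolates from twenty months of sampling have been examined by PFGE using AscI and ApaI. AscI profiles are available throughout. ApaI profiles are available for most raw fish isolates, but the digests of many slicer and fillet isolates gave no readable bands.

ApaI failures concentrate in slicers and fillets, so demanding two profiles could erase a clone linking them. Such clone-wide failure occurs in L. innocua; we will check for it here by tabulating failures against AscI type and run.

All isolates will be retained and grouped by AscI. Failed digests will be repeated once from fresh plugs. A second failure, with a working ApaI control and successful AscI digestion of that plug, will enter the pulsotype as "ApaI non-typeable". Source matches involving these types will remain provisional until representatives are sequenced.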